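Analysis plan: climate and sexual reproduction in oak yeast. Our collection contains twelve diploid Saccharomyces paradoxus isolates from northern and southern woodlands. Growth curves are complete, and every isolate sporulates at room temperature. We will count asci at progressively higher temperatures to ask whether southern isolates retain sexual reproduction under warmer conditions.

The customary assay uses shaken liquid acetate, which can fail at high temperatures that still permit sporulation on agar and so understate the limit. We will therefore spread YPD-grown cells, resuspended in water, on acetate plates at every temperature, including controls. After ten days, we will score the fraction of cells forming asci in three independent cultures, tallying tetrads separately. Since the benefit is uncertain in this species, the warmest treatments will also be run in liquid. Each estimated limit will be labelled with its culture method.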